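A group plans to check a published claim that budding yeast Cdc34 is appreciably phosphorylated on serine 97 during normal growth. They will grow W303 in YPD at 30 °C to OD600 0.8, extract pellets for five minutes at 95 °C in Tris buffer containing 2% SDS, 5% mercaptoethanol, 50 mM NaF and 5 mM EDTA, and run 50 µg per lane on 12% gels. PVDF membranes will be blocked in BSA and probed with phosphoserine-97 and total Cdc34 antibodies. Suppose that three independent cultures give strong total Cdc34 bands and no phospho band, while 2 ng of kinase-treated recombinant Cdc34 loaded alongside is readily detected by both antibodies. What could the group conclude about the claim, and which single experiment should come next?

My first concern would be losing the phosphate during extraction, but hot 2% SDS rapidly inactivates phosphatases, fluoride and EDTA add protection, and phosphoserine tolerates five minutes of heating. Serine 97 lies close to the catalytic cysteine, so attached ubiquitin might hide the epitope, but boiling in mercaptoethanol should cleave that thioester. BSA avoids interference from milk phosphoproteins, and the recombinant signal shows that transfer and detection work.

Extraction is thus a step I have defended by argument alone, since the standard joined the experiment only at the gel. Cells lacking the modification and a preparation that loses the signal would give identical blots, however many cultures were used.

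Nothing in the protocol would have warned me to favour the second reading. It took experimental evidence, which is still limited, to show that hot SDS extraction can leave phosphoserine 97 undetectable while total Cdc34 remains, and that glass-bead lysis recovers the signal. The methods differ in several ways, so this does not establish that heat removes the phosphate. It does mean that enriching or calibrating the same extracts might only reproduce the blank.

So the group can draw no conclusion yet about how much Cdc34 is phosphorylated during growth. The next experiment should compare two pellets from one culture, one extracted in hot SDS and the other beaten with glass beads in cold buffer containing 1% Triton, protease inhibitors and the same fluoride and EDTA. They should keep the bead sample unheated, load 50 µg of each on one gel and compare phospho signal relative to total Cdc34. A band confined to the bead extract would trace their negative result to the extraction.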